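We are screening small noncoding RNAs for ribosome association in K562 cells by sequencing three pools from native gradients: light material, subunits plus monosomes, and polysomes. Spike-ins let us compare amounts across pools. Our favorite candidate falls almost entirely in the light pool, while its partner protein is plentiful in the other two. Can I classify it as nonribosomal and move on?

Loosely bound RNAs can fall off ribosomes during preparation, so light-pool reads cannot exclude association. Even mild cross-linking may miss them. Try about 2% formaldehyde on cells for 10 minutes at room temperature, quench with glycine, and sonicate in lysis buffer on ice. The fixed polysomes will survive. Use proteinase K and heat before extracting RNA.

This dose is not broadly validated, so compare 0, 0.5, 1, 2 and 3%. Divide the candidate's normalized counts in both heavier pools by its total. Increase fixation until that ratio plateaus or lysis falters, accepting broader peaks.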